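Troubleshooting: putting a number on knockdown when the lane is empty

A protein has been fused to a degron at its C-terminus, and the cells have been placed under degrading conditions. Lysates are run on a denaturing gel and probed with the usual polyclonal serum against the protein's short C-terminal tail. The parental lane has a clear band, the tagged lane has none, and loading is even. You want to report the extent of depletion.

First establish that your antibody can detect the fusion. Until then, the empty lane says nothing about expression or depletion. Serum against an entire short tail may be dominated by very few epitopes. If these need the free terminal carboxyl group, tagging removes all detectable binding despite retaining every native residue, and denaturation cannot help. Knockdown can then look complete when nothing has been lost.

1. Obtain an antibody against a region away from the tag. An anti-tag antibody also reveals the fusion, but cannot exclude leftover untagged protein.
2. Load parental cells beside tagged cells under both stabilising and degrading conditions. To stabilise, supply ligand for a destabilisation domain or omit auxin for an auxin degron.
3. Probe replicate blots with the independent antibody and the tail serum. The decisive requirement is a band in stabilised cells at the native apparent mass plus the tag mass.
4. If only the independent antibody shows that band, reserve the serum for checking for remaining native protein. If neither shows it, expression is unconfirmed. If the serum shows it, the serum is suitable for measuring depletion.
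5. With an antibody that passes, collect signals in the linear range and normalise them to loading. Calculate depletion as 1 − (degrading signal / stabilised signal).
6. Dilute stabilised tagged lysate to find the detection limit, and use that limit to report an empty lane as a minimum depletion. Parental dilutions only demonstrate sensitivity to native protein.
7. Inspect smaller bands, since processing can separate a domain from its degron. Fragments that shift in tagged cells still carry the tagged end.

Evidence for this failure is narrow, its frequency is unknown, and the proposed mechanism is untested. Your own stabilised lane settles whether it affects you. Call the cells depleted only when a demonstrably detectable fusion band falls.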